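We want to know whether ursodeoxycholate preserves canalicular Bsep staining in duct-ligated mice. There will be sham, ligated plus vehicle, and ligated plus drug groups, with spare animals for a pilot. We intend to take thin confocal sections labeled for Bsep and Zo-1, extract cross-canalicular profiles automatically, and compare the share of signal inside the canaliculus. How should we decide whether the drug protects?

A quick analysis could call the drug useless when your score barely registers the injury it is meant to prevent. In ligated rats, inside/total discriminates much less well than Bsep at the junctions divided by nearby cytoplasm. Center/cytoplasm is also weaker, and center/junction fails to detect the change. Mice may order these measures differently, so settle the score in your pilot.

Take a few shams and a few untreated ligated mice with independently confirmed internalization. Filter profiles on Zo-1, rank them equally on peak symmetry and valley depth, and keep each image's best 20–30. Unranked profiles can produce differences between controls.

Start with M/(N + F), pooling both sides. Here M is Bsep in 0.5 µm windows on the Zo-1 peaks, N is Bsep in 0.5 µm of neighboring cytoplasm, and F is Bsep in a deeper 1 µm. From the same profiles, also compute center/cytoplasm and whole-profile variance, the best choice for hand-drawn lines in rats.

Lock in whichever best separates the pilot groups while the shams agree, then test drug against vehicle on that score.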